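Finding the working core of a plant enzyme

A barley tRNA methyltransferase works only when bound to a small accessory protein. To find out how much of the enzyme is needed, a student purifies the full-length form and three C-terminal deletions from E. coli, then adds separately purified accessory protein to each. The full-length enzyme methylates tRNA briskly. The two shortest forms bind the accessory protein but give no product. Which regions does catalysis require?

These data cannot yet say. An accessory protein may act as a chaperone, covering a surface that otherwise aggregates. Intact enzyme made alone may recover, while a shortened one may need protection from the moment of synthesis. Neither binding nor a successful full-length control excludes this.

The decisive step is to co-express each deletion, and the full-length enzyme, with the accessory protein. Capture the complexes through an N-terminal enzyme tag, remove aggregates by gel filtration, and quantify both subunits on a calibrated gel. Assay equal enzyme concentrations, adding accessory protein until rates plateau. Include accessory protein alone and a co-expressed catalytically dead mutant. For both mixed and co-expressed samples, divide each initial rate by that of full-length enzyme prepared the same way.

A deletion active by both routes has lost nothing essential in vitro. One active only after co-expression has probably lost help with assembly, but retains its catalytic machinery. Failure by both routes suggests a real requirement, provided a soluble, unaggregated complex formed. Evidence for such rescue is limited and its mechanism is inferred, so compare the routes for every construct.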